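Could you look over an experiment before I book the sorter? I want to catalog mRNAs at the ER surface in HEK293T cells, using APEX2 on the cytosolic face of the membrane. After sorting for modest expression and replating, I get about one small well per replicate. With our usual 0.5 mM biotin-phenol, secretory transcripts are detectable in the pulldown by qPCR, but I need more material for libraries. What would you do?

The natural first move is to add more biotin-phenol. At 5 mM it does recover more RNA, but off-target capture climbs substantially, which would blur your catalog. Use biotin-aniline at 5 mM instead. It relieves the yield limit of the customary dose while staying spatially specific, and by itself it does little harm to cells.

1. Preincubate with the probe for 30 minutes at 37°C, then pulse with 1 mM hydrogen peroxide for 10 seconds.
2. Stop with three washes containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Go straight to RNA extraction, DNase treatment and streptavidin capture.
3. On the first sort, include a well with 0.5 mM biotin-aniline. Proceed with 5 mM if secretory mRNA recovery is higher and its ratio to nuclear XIST recovery is maintained.
4. Sequence alongside an identically labeled cytosolic APEX2 control.

Keep your old reagent for occasions when cells are abundant. At the ER, 0.5 mM biotin-phenol with a 10-second pulse is similarly specific and may cover slightly more transcripts.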